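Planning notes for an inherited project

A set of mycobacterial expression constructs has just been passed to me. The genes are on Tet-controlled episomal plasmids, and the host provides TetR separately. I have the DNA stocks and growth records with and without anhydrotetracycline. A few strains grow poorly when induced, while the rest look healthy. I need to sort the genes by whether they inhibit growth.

I can't clear the healthy ones yet. Induction may leave TetR partly active, keeping protein too scarce to inhibit, and neither more inducer nor less repressor reliably solves that.

I'll therefore transform the whole set into cells without TetR and divide each plasmid's colonies per microgram by empty vector's. A hundredfold deficit is my tentative cutoff, to be checked against replicate scatter. The same DNA must transform uninduced TetR cells normally. Reproducible inhibition in either test counts, while a negative requires normal transformation and growth without TetR as well.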